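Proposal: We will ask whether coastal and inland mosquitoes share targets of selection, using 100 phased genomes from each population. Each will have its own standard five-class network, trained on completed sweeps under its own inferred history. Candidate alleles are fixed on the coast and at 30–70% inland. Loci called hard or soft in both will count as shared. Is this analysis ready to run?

Review: Different population histories would ordinarily be my first objection, but separate training addresses that. My concern is that one criterion is applied to two states of the same phenomenon, although it was built for only one. When a signature depends on state, a change of state can pass for absence. Peptide β-sheets offer an example: some lack the customary X-ray peak, possibly through oblique packing, and are declared gone while still present.

Here the coastal sweeps carry the customary signature, and the unfinished inland sweeps may not. Sharing would be underestimated, and common targets reported as peculiar to the coast. Specifically, networks trained on completed sweeps can assign most partial hard sweeps to linked classes, and few to soft, even with the selected site in the middle. The likely reason is that one common haplotype among diverse others also characterises a completed sweep's flank.

Please revise before running. Add partial hard, partial soft and a linked class for each, simulating about 2,000 examples per class under each history, with final frequencies of 0.20–0.99. Because other groups' findings are inconsistent, compare held-out confusion matrices for five and nine classes. The larger model should retrieve most partial hard sweeps with similar accuracy on the original classes. If it does, include partial-sweep calls when counting shared candidates.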